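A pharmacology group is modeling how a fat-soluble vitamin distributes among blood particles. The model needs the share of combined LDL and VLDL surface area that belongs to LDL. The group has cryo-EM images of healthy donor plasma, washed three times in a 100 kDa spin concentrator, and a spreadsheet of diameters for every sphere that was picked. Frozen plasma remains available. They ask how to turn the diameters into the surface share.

For spheres, class area is A = πn⟨d²⟩, where n is number concentration and ⟨d²⟩ is mean squared diameter. The desired share is A(LDL)/[A(LDL) + A(VLDL)]. Substituting picked counts for n assumes that both classes are recorded equally well.

Consider what overlies one particle. An image sums the full ice thickness t, so a particle of diameter d shares its footprint with approximately

N = c × (πd²/4) × t

protein molecules. Undiluted plasma has about 3.6 × 10⁻⁴ albumins per nm³. With d = 22 nm and t = 100 nm, N is about fourteen. Washing lowers c, but a 100 kDa concentrator keeps some albumin as well as immunoglobulins and fibrinogen. The remaining texture obscures LDL, whereas thicker VLDL still stands out.

If only a fraction p of LDL is picked, its apparent area is roughly p × A(LDL), and the share comes out too low. Because p is unknown, the spreadsheet cannot be corrected. A 35 nm size exclusion column would clear the protein but also deplete LDL, biasing the share again.

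The calculation therefore needs these steps.

1. Obtain LDL and VLDL subclass concentrations and sizes from the stored plasma by NMR, and sum πnd² within each class. Grid counts are unsuitable as concentrations because particles adhere to carbon.
2. For supporting images, pilot density ultracentrifugation for LDL and use the column for VLDL and vesicles.
3. Record aligned direct-detector movies at 0.55 nm per pixel, −5 µm defocus and about 32 electrons/Å². Set image numbers from pilot counts.
4. Accept existing grids whose thin vitreous ice shows filled 30–80 nm VLDL. Label 18–25 nm candidates putative, and expect only occasional small vesicles.
5. Exclude vesicles using bilayer segmentation trained with liposomes, measure circles by Hough transform, and verify each preparation manually.
6. Compare equal LDL additions to buffer and washed plasma, since the evidence for masking is only qualitative.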